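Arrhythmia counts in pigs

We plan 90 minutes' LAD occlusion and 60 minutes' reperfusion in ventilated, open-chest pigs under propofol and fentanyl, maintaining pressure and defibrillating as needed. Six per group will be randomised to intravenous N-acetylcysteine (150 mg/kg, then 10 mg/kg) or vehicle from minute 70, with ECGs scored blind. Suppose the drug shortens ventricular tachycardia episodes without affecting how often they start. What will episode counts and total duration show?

I start from total duration being the number of episodes multiplied by their mean length. If initiation is unchanged and each episode ends sooner, the count should hold while the total falls. The drug arrives at minute 70, so only the last 20 minutes of ischaemia and the hour of reperfusion can show this. Including earlier arrhythmias would dilute the effect.

I wonder whether hours of anaesthesia and open-chest surgery could shift potassium, pH or lactate enough to interfere. They can drift, but both randomised groups share the same timetable, ventilation and pressure support. To change the answer, the drift would need to be substantial and unequal between groups, and I see little reason for that over this period with a matched vehicle. Routine blood gases would reveal it.

I also consider whether shortening episodes could alter the count itself. Some runs might fall below the minimum number of beats, while earlier termination leaves more time for new ones to begin. Those effects oppose each other and should be modest unless most runs are barely long enough to count or tachycardia fills much of the recording. Shocks could trim the longest episodes, but a common defibrillation rule should leave spontaneously ending runs comparable.

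I expect similar episode counts in the two groups and a lower total duration of ventricular tachycardia with N-acetylcysteine, mainly during reperfusion. The total should fall roughly in proportion to mean episode length, although with six pigs per group the observed counts may scatter widely.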